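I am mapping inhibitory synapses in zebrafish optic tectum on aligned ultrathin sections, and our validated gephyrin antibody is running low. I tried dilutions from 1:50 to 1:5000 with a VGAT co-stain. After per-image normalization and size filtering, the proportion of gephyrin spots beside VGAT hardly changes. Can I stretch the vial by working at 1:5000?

Count what you are finding first. At each dilution, divide gephyrin–VGAT pairs by imaged volume, keeping the detection cutoff constant. Dilute only as far as that density holds, unless the paired proportion improves substantially.

With processing like yours, spots on and off synapses tend to disappear together. Their proportion can survive a hundredfold dilution while half or more of the synapses drop off your map. Save it for comparing different gephyrin antibodies.

This pattern rests on limited mouse cortex evidence, so confirm your density curve in another fish.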